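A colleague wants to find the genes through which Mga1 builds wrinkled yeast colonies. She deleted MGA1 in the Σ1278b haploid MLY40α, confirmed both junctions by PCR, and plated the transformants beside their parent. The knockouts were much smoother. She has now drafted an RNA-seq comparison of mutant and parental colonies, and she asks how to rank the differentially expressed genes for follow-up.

The deletion was checked properly, but I would change the strains before ranking anything. MLY40α carries a RIM15 nonsense allele, 1216G>T, which its nominally congenic partner MLY41a lacks. Alone it barely alters wrinkling, yet it greatly strengthens the otherwise weak colony effects of mga1Δ and tpk2Δ. Her knockout is therefore a double mutant. Subtracting the parent leaves the interaction in the result, so her list would describe losing Mga1 in cells already defective for Rim15.

She should sequence RIM15 in her stocks, remake the deletion in verified RIM15⁺ MLY41a, and compare it with that parent. MATα colonies in this lineage are somewhat less complex regardless of RIM15, so the direct test of her old knockout is to repair its allele and compare it with a repaired MATα parent. Much of the structure should return by day six on yeast extract and peptone agar with 0.5% glucose.

The evidence for this interaction is qualitative and concerns morphology, so expression needs its own test. She can profile wild type, both single mutants and the double in one mating type, then rank Mga1 effects separately from interaction effects.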